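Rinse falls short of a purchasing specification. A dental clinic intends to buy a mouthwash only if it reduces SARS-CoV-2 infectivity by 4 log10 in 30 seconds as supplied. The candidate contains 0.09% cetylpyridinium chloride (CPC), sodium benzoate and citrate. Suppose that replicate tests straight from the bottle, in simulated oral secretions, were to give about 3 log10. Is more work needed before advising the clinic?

No additional experiment is needed if the routine controls are valid. A result like this misleads when someone treats it as the potency of CPC. Benzoate impairs CPC's action on this virus in vitro, and the compound alone exceeds 5 log10 at 0.07%. An inquiry about the active would call for testing it separately and reintroducing excipients individually.

The clinic's specification, however, concerns the mouthwash as supplied. Whatever the excipients do is part of what the clinic would be buying, so the bottle is the correct sample regardless of why it falls short.

Complete the normal review. Verify the contact time and soil load, check the neutralization and cytotoxicity controls, and confirm that the assay could have shown a 4 log10 drop. Then compare the measured reduction with the requirement. At 3 log10, about one infectious unit in a thousand survives, and the specification allows one in ten thousand.

Report under the product's name that it fails, and advise the clinic to choose a rinse that passes.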